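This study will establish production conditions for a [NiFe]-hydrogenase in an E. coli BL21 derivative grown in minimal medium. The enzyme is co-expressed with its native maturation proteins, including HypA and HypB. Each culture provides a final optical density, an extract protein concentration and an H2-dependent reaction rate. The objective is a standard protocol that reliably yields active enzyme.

The primary analysis will compare specific activity across 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three independent cultures per level. Induction, harvest and lysis will be identical. Activity will be expressed as µmol per minute per mg protein and plotted beside growth. We will select the lowest level whose mean matches the maximum within replicate variation, repeating ambiguous comparisons.

A single preset dose could either starve the enzyme or lower its activity. Cupriavidus necator soluble hydrogenase in M9 autoinduction is satisfied by 1 µM even without a permease, and 25–100 µM is neutral or detrimental. The IPTG-induced regulatory enzyme can respond up to 100 µM despite a permease. This discrepancy is unexplained and laboratory results are inconsistent, so both values require local verification.

Strains with different accessory genes will be analysed separately. For the soluble enzyme, added nickel partly compensates for absent HypA and HypB but does not reproduce a permease's effect. Low activity at every level will prompt a review of induction, harvest time and lysis.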